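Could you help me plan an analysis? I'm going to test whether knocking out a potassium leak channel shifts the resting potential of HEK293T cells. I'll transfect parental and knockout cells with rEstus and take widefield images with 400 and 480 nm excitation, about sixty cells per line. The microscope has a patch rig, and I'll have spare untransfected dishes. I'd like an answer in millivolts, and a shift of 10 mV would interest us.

Most people would first outline each cell at 480 nm and average everything inside. That takes in internal spots that shine at 400 nm while barely showing in the image used for outlining. They lower F480/F400, so cells read too depolarized against a membrane calibration. By calculation, a 10% excess in F400 turns −50 mV into roughly −40 mV, as much as the shift you care about. I would work along the rim instead.

1. Keep both lines at pH 7.4 and 23 °C. Use 400/10 and 480/10 nm excitation with 525/50 nm emission.
2. Record six pairs, exposing for 1 s per wavelength. Drop the first, while the ratio is settling, and average the other five.
3. Trace each periphery and examine it in both channels. This is the crucial step. Cut out any stretch that overlaps a spot or has poor membrane localization.
4. From exactly the same pixels in both images, compute R = (F480 − background480)/(F400 − background400). Measure background carefully, since the weak 400 nm signal overlaps autofluorescence.
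5. Repeat this on cells clamped at a range of voltages on your rig, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Here Rmax is the upper plateau, ΔR the span, Vhalf the midpoint and k the slope factor.
6. Convert with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], marking values near either plateau as unreliable.

How large the error gets in real cells is unsettled, so compare rim and whole-cell ratios in each line. If they match, either region will do, and if whole-cell ratios are lower, stay with the rim. Image your untransfected dishes identically too. Mask spots found only in expressing cells, and also subtract autofluorescence if untransfected cells have equally bright ones. Then compare knockout with parental voltages, using one pixel selection rule for both lines and the calibration.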